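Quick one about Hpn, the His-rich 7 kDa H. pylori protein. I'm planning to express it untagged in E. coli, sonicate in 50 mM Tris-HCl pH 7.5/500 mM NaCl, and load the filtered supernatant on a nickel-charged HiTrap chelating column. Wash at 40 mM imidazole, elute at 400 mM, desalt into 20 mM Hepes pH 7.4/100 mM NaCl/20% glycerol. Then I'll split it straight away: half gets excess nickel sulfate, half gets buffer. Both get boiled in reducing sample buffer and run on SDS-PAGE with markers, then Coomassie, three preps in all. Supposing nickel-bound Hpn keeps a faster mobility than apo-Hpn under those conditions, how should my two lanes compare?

My first thought is that the nickel lane should run ahead, but that assumes the buffer half is apo-Hpn. This protein has just come off a nickel column, and I see no step that deliberately removes metal.

How much could it pick up? A 1 mL chelating column holds roughly 15 µmol of nickel. A yield of, say, 2 mg of Hpn is about 0.3 µmol, which at around five sites per chain gives 1.5 µmol of sites. Losing just 2% of the column's nickel would therefore supply one ion per chain, and 10% could fill every site. A few percent seems quite plausible, since the iminodiacetate ligand holds nickel fairly loosely and Hpn, nearly half histidine, is itself a good chelator.

Would imidazole or desalting clean it up? At 400 mM, imidazole competes strongly for nickel, but it also helps carry nickel into the eluate. Desalting removes that competitor within minutes, while Hpn at roughly 100 µM is well above its micromolar dissociation constant and should keep much of the metal it holds. I can't count on boiling to even things out either, because your premise is that the mobility difference survives it.

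So I expect the nickel-treated lane to show mainly the fast band, and the buffer lane to show a mixture, most likely a slower apo band plus a faster band level with the nickel-treated one, or a smear between them. With heavy carryover the lanes could look nearly identical, and the proportions may vary among your three preps. For a clean slow-versus-fast comparison, I'd treat the eluate with roughly 10 mM EDTA for an hour or more, desalt thoroughly and only then split it. I'd also run some untreated material alongside, since loss of its fast band after EDTA would confirm nickel carryover.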